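Fluorescence anisotropy is meant to measure a protein through the slowed tumbling of a probe that binds it. In cell lysate, nucleic acids raise the signal too, probably through viscosity, so calibration needs identically treated lysate without the target.

Picture tests aim to measure noticing small changes. However, people also call an altered picture "new" when they fail to recall the original, so poorly remembered categories gain points. Each reading includes an unintended contribution.

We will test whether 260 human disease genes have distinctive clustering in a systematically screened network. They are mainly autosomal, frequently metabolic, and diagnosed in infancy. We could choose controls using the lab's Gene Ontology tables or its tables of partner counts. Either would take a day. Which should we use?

When groups differ in a side trait that moves the score, controls must share that trait.

- Clustering is the reading.
- Disease involvement is the intended target.
- Function is the nucleic acid or forgetting, though sparse metabolism pushes this reading down.

Partner-count controls could therefore make ordinary metabolic sparseness look disease-specific.

Use the ontology. Disease genes concentrate in functions with their own topology, untouched by systematic screening or degree matching. Since genes have several annotations each, draw 260 non-disease genes and repeatedly swap members, keeping swaps that reduce the summed squared mismatch over several dozen broad process terms. Stop at a plateau, repeat for 1,000 sets, and report matched and unmatched comparisons.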